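Dear colleague,

Have you noticed how seldom we manage to remove just one thing? Mutate the catalytic residues of a membrane protease, and it may stop preserving a partner protein. You would conclude that cutting matters, yet those residues also shelter the partner by binding it, and cutting can be dispensable.

Or wash the fat out of brain tissue and watch its MRI contrast fade. The wash also swells the sample and can extract iron, so fat probably gets too much credit. Both experiments hide a second change inside the first. Now consider your plan.

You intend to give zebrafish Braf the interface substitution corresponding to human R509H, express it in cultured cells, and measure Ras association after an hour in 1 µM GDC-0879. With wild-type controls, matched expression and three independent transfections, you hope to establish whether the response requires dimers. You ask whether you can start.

Your substitution is aimed at dimers, as those treatments were aimed at cutting and fat, and its hidden change may be drug affinity. Human R509H weakens binding of type I inhibitors like yours roughly four- to sevenfold, though not type II. I suspect that the fish protein behaves similarly, which would overstate its need for dimers.

Settle that first by measuring each intended compound's Ki on both purified fish kinase domains. Widen your doses to match any shift, and follow dimerization in cells. Claim dependence only if the response and dimers vanish while binding holds.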